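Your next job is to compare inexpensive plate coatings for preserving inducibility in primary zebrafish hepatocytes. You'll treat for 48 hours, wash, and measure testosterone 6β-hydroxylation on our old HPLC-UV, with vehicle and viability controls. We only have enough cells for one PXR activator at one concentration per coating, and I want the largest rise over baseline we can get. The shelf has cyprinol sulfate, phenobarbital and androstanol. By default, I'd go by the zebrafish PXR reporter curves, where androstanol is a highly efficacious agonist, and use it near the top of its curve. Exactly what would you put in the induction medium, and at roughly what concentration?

I need the largest increase in enzyme activity after 48 hours with metabolically competent cells. The reporter curves show that androstanol activates the receptor well, but typical reporter lines have little capacity to clear it. It is a hydrophobic steroid with a free hydroxyl group, so I expect hepatocytes to conjugate it readily, with further losses to plastic and matrix. A dose near the top of the reporter curve could fall below the active range early, and fastest on the coatings that best preserve metabolism. Poor solubility limits how far I could compensate, and any steroid retained after washing might compete with testosterone.

Cyprinol sulfate is a natural zebrafish PXR agonist, but as a charged bile salt it depends on uptake transporters, which tend to decline in culture. Hepatocytes are also equipped to export it. That makes sustained intracellular exposure uncertain, which I can't afford with an insensitive UV assay.

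Phenobarbital is much less potent, but it dissolves at millimolar concentrations, enters cells passively, is metabolized slowly and washes out readily. Its reputation as a poor inducer in fish gives me pause, but that mainly concerns the CYP2B-type response mediated in mammals by CAR, which zebrafish lack. Here I need PXR-driven CYP3A activity, and I recall phenobarbital activating zebrafish PXR at high concentrations. Toxicity is possible at those doses, but the planned viability controls cover it.

My choice rests on that recollection and on expected clearance, and the dose is an estimate from usual hepatocyte practice. On balance, losing androstanol during the incubation seems a greater risk than phenobarbital's low potency. I would use the normal culture medium with about 1 mM sodium phenobarbital (0.25 mg/mL), diluted from a fresh aqueous stock, for the full 48 hours, with matched vehicle and the planned wash before adding testosterone.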